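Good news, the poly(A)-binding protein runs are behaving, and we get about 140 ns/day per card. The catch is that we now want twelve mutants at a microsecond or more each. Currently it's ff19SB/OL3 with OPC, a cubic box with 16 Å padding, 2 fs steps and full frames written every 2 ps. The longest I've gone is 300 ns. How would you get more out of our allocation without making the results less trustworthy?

I'd switch to hydrogen mass repartitioning with 4 fs steps, which nearly doubles throughput with little effect on equilibrium properties. Use ParmEd's HMassRepartition, leave water masses alone, and keep SHAKE.

Next, use a truncated octahedron with 12 Å padding, checking periodic image distances. Keep 16 Å if linkers or RNA tails can extend. Save frames every 50 to 100 ps, mainly to spare storage, and run one simulation per card. Expect roughly 300 to 400 ns/day.

Spend the gain on three independent 1 µs runs per mutant and wild type, about 100 to 130 card-days altogether. Run wild type first, comparing RNA contacts and fluctuations with your 2 fs data, and watch for drift beyond 300 ns before launching the rest. OPC can loosen a protein-RNA interface over microseconds, which could mimic a mutant effect. Yours may be unaffected, so also run wild type with ff14SB/OL3 in SPC/E, and use that throughout if only OPC loses native contacts.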